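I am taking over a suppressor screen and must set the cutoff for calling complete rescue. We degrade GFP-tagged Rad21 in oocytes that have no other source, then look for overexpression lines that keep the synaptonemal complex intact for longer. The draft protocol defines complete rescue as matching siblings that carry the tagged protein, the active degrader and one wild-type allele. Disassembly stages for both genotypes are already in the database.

Everything rests on whether those siblings have normal timing, and I cannot assume that they do. One Rad21 copy is enough when all the incorporated protein survives. Here, some is destroyed after assembly, which can cause about half the full advance in disassembly. A line that repaired only half the damage could therefore pass as a complete rescue.

I will cross from a parent heterozygous for the degrader and collect tagged-only daughters that lack it. Their timing defines normal. After scoring about 30 ovarioles per genotype, I will calculate the rescued fraction from mean disassembly stages as (candidate − induced tagged-only) / (uninduced tagged-only − induced tagged-only). Complete rescue should give a value near one. Uninduced null/+ flies and flies expressing the degrader with only untagged Rad21 should agree with my new baseline.

The old benchmark stays in the screen as a partial-loss group. Support for this effect is narrow and varies among labs, so I will test that group against its own degrader-free siblings with a Mann-Whitney test before fixing the cutoff.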